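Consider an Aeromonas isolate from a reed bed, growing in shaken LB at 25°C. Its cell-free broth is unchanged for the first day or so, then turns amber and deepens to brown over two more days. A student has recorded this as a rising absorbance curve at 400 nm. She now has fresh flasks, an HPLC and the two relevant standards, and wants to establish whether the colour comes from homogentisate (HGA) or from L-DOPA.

The sampling rule follows from what each instrument sees. Suppose that cells release HGA at rate p, that free HGA (H) oxidizes to intermediates (I), and that these slowly form pigment (M). A simple model, with rate constants k and q, is:

dH/dt = p − kH

dI/dt = kH − qI

dM/dt = qI

The HPLC peak measures H, whereas colour mostly reflects M. When release slows, H falls quickly if k is large. Yet M keeps rising as long as intermediates remain. Active darkening therefore shows that precursor was present earlier, and sampling then can miss it. Well before any colour appears, little HGA may have been released. First colour is the practical marker between these two stages, and half a day either way can cost most of the signal.

This mechanism is probable but unproven, and the timing rests mainly on one strain with defective HGA breakdown. The student should therefore check it as she goes.

1. Locate the start of the rise at 400 nm, and collect from fresh flasks at their first tint. Add samples on both sides, no more than 12 h apart.
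2. Stop further release by removing cells at 16,000 × g for 10 min.
3. Slow oxidation with 100 µL of glacial acetic acid per mL, centrifuge again and store at −20°C.
4. Dilute threefold in 10 mM acetic acid and filter at 0.45 µm.
5. Separate 20 µL on C18 (4.6 × 250 mm, 5 µm), using 90% 10 mM acetic acid and 10% methanol at 1 mL/min.
6. Read HGA at 290 nm and L-DOPA at 260–280 nm, confirming each by spiking.

A transient HGA peak supports pyomelanin. L-DOPA alone settles nothing, since colourless relatives can contain it. The strongest confirmation is that deleting hppD removes HGA and colour, and complementation restores both.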